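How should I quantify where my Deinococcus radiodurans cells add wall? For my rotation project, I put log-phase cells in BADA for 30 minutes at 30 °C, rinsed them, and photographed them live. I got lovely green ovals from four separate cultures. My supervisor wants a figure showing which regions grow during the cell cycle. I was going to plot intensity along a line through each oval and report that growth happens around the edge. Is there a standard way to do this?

Your ovals arise because BADA enters the outer wall of live D. radiodurans during a pulse like yours while leaving the septa essentially blank. Those septa are still growing, and some of your ovals are probably two sisters. A line profile would miss their shared wall entirely. Poor access for the bulky dye is a possible explanation, but it is untested.

You can turn this to your advantage by watching how the colored and blank regions lengthen.

Repeat the experiment at 30 °C with 15 minutes in roughly 30 µM BADA, followed by another 15 with 15 µM Nile Red added. Wash, and image some cells straight away. View each channel alone, since the red is weaker and the merge may not look yellow. You should find red septa inside green outlines. Do check, as support for this pattern is slim and faint septal labeling is possible.

Put the remaining cells back for one doubling and image again. That takes around 130 minutes in rich medium, but measure yours and make sure staining does not slow it. Avoid filming with both lasers, which can halt growth.

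From your independent cultures, collect 40–50 pairs per time point. They should be symmetric, newly separated, and free of new septal ingrowth, with fully green outer walls at the start. At time zero, measure one cell's green wall and its red-only septum. After the chase, that cell has become a pair and its old septum is exposed, so measure green and red-only stretches around the pair's outside. Ignore the newly made septum.

To get lengths, fit ellipses to the membrane outlines and integrate √(a²sin²t + b²cos²t) over each arc, where a and b are the semi-axes and t is the parametric angle. Green length is the perimeter minus the unlabeled arcs.

Finally, run a Mann–Whitney test between times for each color. Assuming the dye stays where it was incorporated, a green increase means peripheral expansion and a red-only increase means expansion of former septum. In this species, expect both.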